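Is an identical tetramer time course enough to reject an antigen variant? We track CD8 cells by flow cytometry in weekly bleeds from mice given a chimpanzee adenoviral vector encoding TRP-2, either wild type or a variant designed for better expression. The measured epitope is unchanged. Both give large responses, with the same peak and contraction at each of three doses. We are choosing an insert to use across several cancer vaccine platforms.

Not yet, because every time point shares the same powerful delivery. Adenovirus can mask an insert's advantage across doses, possibly because dilution leaves fewer transduced cells that each still make plenty of antigen. Compare the inserts as lipid nanoparticle mRNA, starting with 1.5 µg intramuscularly for prime and boost and about ten mice per group. First confirm that wild type gives tetramer frequencies above background but well under your current ones. Reject the variant if the confidence interval there also excludes a useful gain. If it wins reproducibly, test it in each intended platform.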